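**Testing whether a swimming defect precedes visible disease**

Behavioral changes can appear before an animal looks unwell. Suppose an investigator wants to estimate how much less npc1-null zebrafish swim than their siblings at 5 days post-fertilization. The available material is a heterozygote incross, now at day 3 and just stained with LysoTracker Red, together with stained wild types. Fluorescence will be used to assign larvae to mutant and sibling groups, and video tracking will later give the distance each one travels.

The estimate can be no better than the group assignments. Immediately after staining, mutants are only a little brighter than siblings, which outnumber them three to one. Dividing the clutch at that point mixes the genotypes and shrinks any real difference in swimming. If half the supposed mutants are siblings, about half the effect or more disappears.

Assign the groups by dye retention instead. After three rinses, hold the larvae for about two hours in dye-free egg water at 28.5°C, protected from light. The contrast develops during this interval, as sibling olfactory placodes fade and mutant placodes remain fluorescent. Anesthetize small batches in 0.16 mg/ml tricaine and verify that the wild types are dim. If they are not, renew the water and extend the wait. Place larvae with strongly fluorescent placodes, normally about one in four, in the mutant group, and rinse both groups.

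How many mutants this procedure misses is not established. Genotype larvae from both groups after tracking, particularly before concluding that swimming is unaffected.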